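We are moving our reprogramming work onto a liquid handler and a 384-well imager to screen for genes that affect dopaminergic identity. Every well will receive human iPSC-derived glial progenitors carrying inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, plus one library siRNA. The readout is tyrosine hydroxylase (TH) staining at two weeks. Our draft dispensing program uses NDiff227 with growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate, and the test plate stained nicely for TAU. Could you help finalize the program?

Change what goes into the reservoir first. With glial progenitors, that mixture leaves so few TH-positive cells that counting noise in small wells could swamp your hits. Plain B27/Neurobasal with trophic support should give on the order of ten times more. Your TAU stain cannot reveal the shortfall, because general neuronal conversion holds up either way.

Have the robot add doxycycline at 2 µg/mL in glial medium one day after transduction and at every later feed. From day 3, dispense B27/Neurobasal containing GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM). Delete CHIR99021, all three SMAD inhibitors and valproate. CHIR99021 helps fibroblasts acquire TH but hinders your cells.

This advice rests on little replication, so run pilot plates from separate batches, testing each base with all five additives, without CHIR99021, and with none. Have the imager report TH counts per well and TH as a proportion of TAU-positive cells. Stain spare wells for DDC to support identity, and for Ki67 and GFAP to track glia that continue dividing.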